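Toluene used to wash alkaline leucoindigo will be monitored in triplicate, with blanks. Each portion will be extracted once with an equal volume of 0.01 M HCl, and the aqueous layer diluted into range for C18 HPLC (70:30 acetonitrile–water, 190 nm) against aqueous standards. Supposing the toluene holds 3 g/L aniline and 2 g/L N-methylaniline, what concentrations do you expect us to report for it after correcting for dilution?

Let's put both sides of the extraction into moles. Aniline at 3 g/L is 32 mM, and N-methylaniline at 2 g/L is 19 mM. We have 51 mM of base facing an equal volume of 10 mM acid.

Could one extraction leave much behind? If the water stayed at pH 2, both amines, with pKa values near 4.6 and 4.85, would be almost entirely protonated there and recovery would be good. But each extracted cation uses a proton, and we have enough for only a fifth of the amine. The acid runs out, the pH climbs to about 4, and the remainder partitions as free base, which favours toluene. Any entrained alkali makes this worse.

The two amines also suffer unequally. Let's take rough toluene-to-water partition ratios of 8 for aniline and 70 for N-methylaniline. Their basicities are similar, so the more water-soluble aniline captures most of the acid. Balancing the equilibria gives about 8.6 mM anilinium plus 2.6 mM neutral aniline in the water, but only about 1.7 mM N-methylaniline in total. That is roughly 35% and 10% recovery. Our aqueous standards never go through the extraction, so they can't correct for it, and the triplicates and blanks will look fine.

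We should therefore expect to report roughly 1 g/L aniline and 0.2 g/L N-methylaniline, instead of 3 and 2. The readings will also respond weakly to real increases, which is a serious fault for monitoring. Let's extract twice with 0.1 M HCl or stronger, confirm that the aqueous layer stays below pH 2, and combine the extracts. We then dilute into range with the acidity matched to the standards, and check recovery using toluene spiked at these concentrations. That should bring us close to 3 and 2 g/L.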